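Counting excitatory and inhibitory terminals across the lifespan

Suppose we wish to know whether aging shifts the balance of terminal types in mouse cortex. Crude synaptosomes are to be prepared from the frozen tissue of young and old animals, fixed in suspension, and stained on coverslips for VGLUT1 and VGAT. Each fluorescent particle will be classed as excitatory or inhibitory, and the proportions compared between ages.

This count requires each particle to represent one terminal. Paraformaldehyde (PFA) undermines it by clumping suspended synaptosomes, even at 1% for 10 minutes at 4°C followed by glycine. Ethylene glycol bis(succinimidyl succinate), or EGS, adds no visible clumping to crude mouse preparations. The difference is apparent in images but has not been quantified.

Process both ages identically:

1. Give coverslips a positive charge with 1% (v/v) 3-aminopropyltriethoxysilane for 20 minutes at 60°C, then rinse and dry them.
2. Keep spins and pauses to a minimum, since both increase aggregation of unfixed particles. Sucrose/EDTA/Tris buffer lessens aggregation, but must be kept out of the fixation because Tris consumes EGS.
3. Resuspend in ice-cold PBS and pass once through a 27-gauge needle.
4. Fix in 2–2.5 mM EGS in PBS for 10 minutes. Quench in 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
5. Let the negatively charged particles attach to the coverslips for one hour. Their resistance to washing is known only informally, so inspect the same fields before and after.
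6. Examine unfixed, PFA-fixed and EGS-fixed aliquots at equal density in brightfield. This reveals only clumping added by fixation, just as a dilution series reveals only chance neighbors.
7. Look for existing aggregates by counting particles positive for both VGLUT1 and VGAT at each age. These markers rarely share a terminal. Do not skip this step, because the aggregation remaining after this procedure is unknown.

Why does such gentle PFA treatment cause clumps? The cause has not been determined. Crosslinking might continue after the quench, or clumps might form during fixation itself, in which case less PFA could perhaps help.

The choice can be made without that answer. If all three aliquots clump or double positives appear, reduce pelleting and delays and check again. If neither fixative adds clumps or double positives, PFA is acceptable. If PFA alone adds them, compare the ages using EGS.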